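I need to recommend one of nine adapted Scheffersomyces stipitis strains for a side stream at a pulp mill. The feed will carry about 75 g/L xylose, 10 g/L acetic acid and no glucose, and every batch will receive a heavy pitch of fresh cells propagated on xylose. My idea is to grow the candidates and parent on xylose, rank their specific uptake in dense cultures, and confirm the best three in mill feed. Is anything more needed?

Your design is sufficient as it stands. In a general search for improved strains, I would ask for glucose precultures too. They pick different winners in dense xylose fermentations with acetic acid, and a xylose-only screen can pass over roughly half of the improvements. But your mill will always put xylose-grown cells into a feed without glucose. Only fully induced capacity counts there, and that is what you propose to measure. An advantage that appears only after glucose growth would earn the mill nothing.

Propagate the nine candidates and the parent on xylose, matching the planned seed conditions and harvest time. Inoculate replicate cultures at the production density into defined medium with 75 g/L xylose and 10 g/L acetic acid, at the process pH. For each, divide the volumetric xylose consumption rate by mean cell concentration, and compare the result with the parent's.

Then put the top three, again grown on xylose, into the actual side stream. Recommend the one with the best combination of volumetric ethanol productivity and specific uptake.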